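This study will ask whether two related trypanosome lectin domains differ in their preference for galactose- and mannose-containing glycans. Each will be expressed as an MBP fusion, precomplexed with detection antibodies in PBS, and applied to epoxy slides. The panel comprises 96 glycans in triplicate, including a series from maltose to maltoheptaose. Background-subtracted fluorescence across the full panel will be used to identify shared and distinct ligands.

The maltodextrin series on this panel is a target for the MBP tag that both constructs carry. Competition with 10 mM maltose would leave signals on maltotriose and longer chains, creating an apparent shared specificity.

**Data collection.** Both fusions will therefore be applied in 10 mM maltotriose, with competitor retained during washing, to remove visible tag binding. Washes will contain 1 mM maltotriose, a working choice because no best recipe is established. MBP alone will be run with and without maltotriose, at the same molarity and with the same antibodies and scanner settings.

**Exclusions.** The tag controls will be read first. Maltodextrin signals are expected without competitor and should be absent with it. Any glycan still positive in the blocked control will be removed from both datasets.

**Comparison.** A glycan will count as a ligand of a domain only when all three spots are positive and the blocked control is negative. Glycans meeting that rule for both domains will be reported as shared, and those meeting it for just one will be reported as distinct.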